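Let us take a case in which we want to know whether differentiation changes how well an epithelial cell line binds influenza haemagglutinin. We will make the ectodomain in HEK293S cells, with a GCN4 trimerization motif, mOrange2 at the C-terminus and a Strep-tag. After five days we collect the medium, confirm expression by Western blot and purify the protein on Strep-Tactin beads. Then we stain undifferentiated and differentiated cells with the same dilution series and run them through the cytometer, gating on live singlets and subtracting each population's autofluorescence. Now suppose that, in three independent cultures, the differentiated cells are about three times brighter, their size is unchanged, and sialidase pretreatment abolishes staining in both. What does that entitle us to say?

The first thing to consider is whether the fusion still behaves like haemagglutinin, since a Western blot and Strep-Tactin purification establish neither folding nor function. Each trimer carries three fluorescent proteins, but these fold independently and sit at the membrane-proximal end, with the GCN4 motif holding the stalk together and the receptor sites roughly 10 nm or more away. To explain your result, misfolding would have to create a new binding activity that both requires sialic acid and favours differentiated cells. Loss of staining after sialidase is what we expect from intact receptor sites and argues strongly against denatured protein or mOrange2 simply sticking. Any inactive fraction would lower the effective concentration equally for both populations.

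We should also ask whether the cells could look brighter without binding more probe. Differentiation can change size, autofluorescence and the proportion of dead cells or clumps, but you have accounted for each, and the sialidase-treated samples confirm that the difference lies in the sialic acid-dependent signal. If the cells need detaching, unequal protease exposure could strip glycoproteins unequally. With the same harvesting procedure for both, there is no particular reason to attribute a reproducible threefold difference to that.

You are entitled to say that, under these conditions, differentiated cells bind about three times as much of this recombinant haemagglutinin per cell, that the binding depends on sialic acid, and that the increase is not explained by cell size. Differentiation has therefore increased binding, most plausibly by changing the amount, type or accessibility of surface sialoglycans. The measurement does not distinguish among those changes, and it does not imply threefold higher affinity or greater susceptibility to infection, but none of that weakens the answer to the question you asked.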